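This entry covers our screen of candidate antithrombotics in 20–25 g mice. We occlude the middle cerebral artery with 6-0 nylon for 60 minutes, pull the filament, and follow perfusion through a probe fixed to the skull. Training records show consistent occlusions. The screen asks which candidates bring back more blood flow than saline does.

1. Heat-blunt, mark and disinfect filaments first, because heat and solvents may damage the coating.
2. Dip them repeatedly in 1 mg/ml fibrillar collagen and air-dry. Collagen activates platelets, whereas uncoated nylon lets most flow return unaided, which can conceal a drug's benefit.
3. Weigh a dry batch before and after, because no dip count is established. Mass gained divided by filament count should be about 5 µg.
4. Check coated against equally thick uncoated filaments in saline-treated mice, because supporting evidence is limited. Begin screening only if coating keeps flow depressed after withdrawal.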